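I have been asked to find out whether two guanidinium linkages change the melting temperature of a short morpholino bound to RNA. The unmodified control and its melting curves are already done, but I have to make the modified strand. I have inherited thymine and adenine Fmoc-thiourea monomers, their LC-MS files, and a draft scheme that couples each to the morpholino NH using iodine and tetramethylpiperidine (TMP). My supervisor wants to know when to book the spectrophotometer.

The melting comparison needs enough pure, full-length strand, so I should examine the couplings before promising a date. Each passes through a carbodiimide that my morpholino NH must catch. But TMP is also a secondary amine, and its bulk won't keep it out of this reaction. I would lose monomer to TMP adducts at both steps and risk short strands that muddy the curves. Trimming the TMP wouldn't remove that route.

I'll rewrite the scheme with N-ethylmorpholine, since a tertiary amine can't trap the intermediate permanently. My instinct is to ration base around Fmoc, but here a big excess helps the yield and spares the group.

For a pilot, I'll put 0.11 mmol of amine in 3 mL of dry dichloromethane, followed by 30 mg of iodine, 253 µL of N-ethylmorpholine and, last, 0.10 mmol of thiourea, all at room temperature. That is 20 equivalents of base, a starting guess that I'll compare with 5 and 10. I need to see thiourea plus amine minus 33.99 Da, since vanished starting material doesn't establish coupling. I'll book the instrument once the purified strand has the right mass.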